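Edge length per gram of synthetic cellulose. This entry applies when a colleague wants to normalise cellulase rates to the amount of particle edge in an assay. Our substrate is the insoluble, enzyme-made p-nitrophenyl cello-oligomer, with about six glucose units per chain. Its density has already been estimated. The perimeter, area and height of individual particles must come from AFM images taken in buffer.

1. Collect the images on freshly cleaved, untreated mica, because the calculation depends on outlines. Graphite turns up soft, round features that the tip follows badly. Their height is within about half a nanometre of the sheet height, so they can pass a thickness check and still corrupt the perimeter.
2. Air-dry 60 µL of a 4 mg/mL aqueous suspension on 1 cm² for 16 hours. This preparation is known to work, whereas dilute adsorption without drying is untested.
3. Rinse with deionised water and remove droplets with gentle carbon dioxide. Let a nail polish border set, so that it holds 220 µL of 50 mM sodium acetate, pH 5.0.
4. Tap at low force, since sheets can move. Keep only isolated sheets whose outlines survive rescanning, because overlaps hide edges.
5. Calculate edge length per mass as total perimeter ÷ (density × total volume), where each volume is area × height.
6. Label the estimate as applying to mica-bound, dried and rehydrated sheets. Support effects are only thinly documented, and the particles in the assay tube may differ.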